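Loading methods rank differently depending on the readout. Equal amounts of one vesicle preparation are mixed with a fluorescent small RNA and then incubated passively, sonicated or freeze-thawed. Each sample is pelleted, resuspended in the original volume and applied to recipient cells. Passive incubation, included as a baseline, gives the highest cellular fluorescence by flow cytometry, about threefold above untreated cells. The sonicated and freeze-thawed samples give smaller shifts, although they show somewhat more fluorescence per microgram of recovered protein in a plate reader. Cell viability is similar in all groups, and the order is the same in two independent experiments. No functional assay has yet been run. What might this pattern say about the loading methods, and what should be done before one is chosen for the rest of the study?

The likeliest explanation is that sonicated and freeze-thawed vesicles are being lost at the pelleting step. With tens of micrograms, one ultracentrifugation after these treatments can remove nearly all the signal, probably through poor recovery, although cargo release may contribute. Because samples were dosed by volume, those wells would have received fewer vesicles, even if each carried more RNA. Lost protein can also inflate fluorescence per microgram, so neither ranking yet identifies the best method. Alternatively, damaged or aggregated vesicles may be taken up poorly, or the passive signal may reflect surface-bound or carried-over RNA.

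One further experiment should separate these possibilities:

1. Load in cell-compatible medium and apply half of each mixture without pelleting. Subtract the signal from free RNA at the same final concentration. If the ranking changes, the spin was distorting it. Unless free RNA enters readily or you need the loaded dose, omit the spin thereafter.
2. Pellet the other half, measuring particles, protein and total fluorescence before and after. Start with the protein values already collected. Read fluorescence in 0.1% Triton X-100 to reduce quenching.
3. If enough remains, dose cells at equal particle numbers, using two or three doses. If the passive advantage disappears, recovery explains it. If it persists, suspect damage or surface-bound RNA.
4. Take RNA without vesicles through each procedure to reveal carryover. If this gives signal and cleanup is needed, use size exclusion and verify recovery.
5. Treat with RNase, with and without detergent, and assess intact RNA on a gel, since the dye survives digestion. Confirm internalisation by confocal microscopy.

Then test an active siRNA against a scrambled control, measuring knockdown at 48 hours, because fluorescent RNA may remain trapped in endosomes. Choose the method giving the most knockdown per amount of starting vesicles, favouring passive incubation in a tie. If none works, try cholesterol-conjugated RNA.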